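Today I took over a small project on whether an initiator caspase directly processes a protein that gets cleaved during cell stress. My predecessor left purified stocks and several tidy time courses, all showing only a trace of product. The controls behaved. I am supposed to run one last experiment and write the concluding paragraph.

First I'll vary pH, comparing 7.4, 7.0 and 6.5 with and without enzyme. Stressed cells can acidify, and another time course in the same buffer would miss any effect of that. My precedent is gasdermin E, which caspase-8 cuts poorly in routine buffer but distinctly better at 6.5, apparently bypassing caspase-3 when cells acidify. Both enzymes use Asp270, which warns me against trusting band size. Support is sparse and may not extend to my pair, so I'll measure intracellular pH, match it, and knock down each candidate before writing.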